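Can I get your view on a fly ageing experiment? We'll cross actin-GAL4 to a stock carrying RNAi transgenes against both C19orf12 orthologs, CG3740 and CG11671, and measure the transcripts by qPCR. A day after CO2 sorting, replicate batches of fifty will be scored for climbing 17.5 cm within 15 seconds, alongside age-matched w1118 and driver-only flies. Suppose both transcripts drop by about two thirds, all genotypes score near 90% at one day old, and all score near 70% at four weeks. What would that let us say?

Covering 17.5 cm in 15 seconds requires about 1.2 cm per second, against very roughly 2 cm per second for a vigorous young fly. The 90% score is therefore near the ceiling and could hide modest early slowing. At 70%, however, many flies should be near the cutoff, leaving ample room for a deficit to show. Sampling error is about 6.5 percentage points per batch of fifty, or roughly 4 points for a difference between genotypes with five batches each. A 20-point deficit should be evident, whereas a 5-point one could escape.

The RNAi constructs could silence unintended genes and impair climbing. That would matter if the knockdown flies did worse, but here there is no impairment to explain. To conceal a real defect, a side effect would have to improve climbing by almost exactly the amount lost, which is unlikely.

The more relevant quantity is the remaining third of each transcript. If, for illustration, a fifth of normal protein sufficed, this knockdown would leave function intact. Whole-fly qPCR also averages across tissues, so neurons could retain more than a third. This limits how far the result extends towards complete loss of function, without undermining the comparison itself.

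The result would support saying that lowering both transcripts by about two thirds causes no detectable climbing defect at one day or four weeks, and no detectable acceleration of the normal decline, relative to either control. The shared fall from 90% to 70% is consistent with ordinary ageing. It would not show that the genes are dispensable, or exclude a later or subtler phenotype. Head qPCR at four weeks, older flies and a double null mutant would address those further questions.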